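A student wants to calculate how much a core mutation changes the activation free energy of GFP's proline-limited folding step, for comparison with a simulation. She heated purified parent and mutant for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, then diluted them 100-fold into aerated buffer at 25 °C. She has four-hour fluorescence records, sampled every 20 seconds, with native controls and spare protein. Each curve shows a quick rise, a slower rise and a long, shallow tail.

Question 1. Can she put each curve's slowest rate into the barrier calculation?

She must identify it first. GFP preparations can apparently contain immature, misfolded molecules that fold after denaturation and only then develop a chromophore. They typically give 10–20% of the returning signal, at about 0.02 min⁻¹, while the proline-limited phase lies near 0.15 min⁻¹. That roughly eightfold error adds about 5 kJ/mol to an apparent barrier. It need not cancel between proteins, because a mutation can affect maturation and folding differently. Forcing a two-phase fit is also unsafe, since the tail should pull the second rate down.

Question 2. How does she find the right rate?

She denatures each protein again with 5 mM dithionite added to reduce its chromophore, then dilutes into the same aerated buffer lacking dithionite. She records about five maturation half-times and corrects all curves for bleaching using native controls. Fitting F = A[1 − exp(−kmat·t)] gives a separate kmat for parent and mutant.

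She then fits the original curves to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 unconstrained, discarding the third term if unsupported. Agreement of k3 with kmat within uncertainty assigns the tail to maturation, leaving k2 as the conventional proline-limited rate. Disagreement means she should investigate aggregation or trapped intermediates.

Question 3. If the rates match, what does she compare with the simulation?

She uses ΔΔG‡ = RT ln(k2,parent/k2,mutant), with RT = 2.48 kJ/mol, assuming equal prefactors. A positive value means the mutation raises the barrier. The fraction taking this route is A2/(A1 + A2), and A3/(A1 + A2 + A3) is reported separately as maturation.

If kmat is near k2, she fixes k3 at kmat and notes that the amplitudes are poorly determined. The maturation assignment remains an inference, which she can test by seeing whether the tail disappears without oxygen.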